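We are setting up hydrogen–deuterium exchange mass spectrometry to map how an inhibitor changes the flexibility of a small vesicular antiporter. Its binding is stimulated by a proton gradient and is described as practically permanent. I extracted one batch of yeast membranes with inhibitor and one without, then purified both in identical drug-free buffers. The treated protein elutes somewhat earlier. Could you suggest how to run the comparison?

Load the purified transporter before labeling, or you may compare two empty proteins. Even very persistent inhibitors can be absent after purification, yet bind in detergent without a gradient. Split each batch and give it either vehicle or 100 µM inhibitor, in molar excess, for two hours on ice. Search your peptides against yeast too, because earlier elution proves neither occupancy nor self-association, and a captured host complex could itself alter exchange. Reports on retention conflict, so check occupancy by measuring protein-associated drug with LC–MS against a protein-free detergent control.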